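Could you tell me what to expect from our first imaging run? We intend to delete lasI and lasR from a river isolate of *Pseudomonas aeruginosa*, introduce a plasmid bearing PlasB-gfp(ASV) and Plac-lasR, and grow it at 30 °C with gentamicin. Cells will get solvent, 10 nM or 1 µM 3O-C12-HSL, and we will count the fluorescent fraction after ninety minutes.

Your forecast depends on engineered parts doing in an unfamiliar strain what their labels promise. Expression and protein turnover are jobs done by the cell, however, and can change with it. Here lac must drive all your receptor, and the tag must make GFP settle quickly. A shortfall in either would lead you to underrate the isolate's sensitivity.

You might see three dark samples. Plac-lasR can deliver no detectable LasR function in *P. aeruginosa*, probably owing to low promoter activity. Even with working receptor, ninety minutes may miss the low dose, whose response can take two or three hours to begin. GFP(ASV) can have a half-life near six hours, so brightness plateaus late too.

For your isolate these are suspicions, as results elsewhere are mixed. Make the single lasI deletion first, and use it unless the double mutant also responds in a six-hour comparison of solvent and 1 µM. Film low and high doses for at least six hours before picking a scoring time. Finally, 1 µM may fall short of saturation, so widen the series to log steps from 1 nM to 10 µM or beyond, establish the plateau, and concentrate later doses near the midpoint.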